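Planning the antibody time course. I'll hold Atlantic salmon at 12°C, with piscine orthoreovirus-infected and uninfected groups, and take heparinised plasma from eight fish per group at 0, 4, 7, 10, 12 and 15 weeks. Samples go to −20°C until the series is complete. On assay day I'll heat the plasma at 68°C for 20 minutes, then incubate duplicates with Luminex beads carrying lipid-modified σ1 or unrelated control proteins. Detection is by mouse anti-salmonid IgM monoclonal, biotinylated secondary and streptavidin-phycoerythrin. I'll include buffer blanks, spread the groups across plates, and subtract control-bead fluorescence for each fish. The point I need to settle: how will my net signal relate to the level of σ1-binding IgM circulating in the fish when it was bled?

Phycoerythrin fluorescence reports material on a bead that the anti-IgM monoclonal recognises. For that to track circulating antibody, the IgM must remain soluble, retain its σ1-binding sites and keep the detection epitope. A few months at −20°C without repeated thawing should largely preserve all three.

The heating step is much more serious. Salmonid complement is usually inactivated at roughly 45°C, and even the 56°C used for mammalian serum can damage fish IgM. Twenty minutes at 68°C is enough to damage mammalian IgM substantially, and antibody from a cold-water fish is unlikely to fare better. Unfolded IgM will lose binding activity, aggregate or be trapped in coagulating plasma proteins. A modest, uniform loss would preserve the shape of the time course, but the likely loss here is most or all of the activity, with no assurance that the surviving fraction is constant between fish.

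Aggregated IgM could also supply a false signal by sticking to beads, particularly those with lipid-modified protein. Subtraction corrects this only if the control beads are equally sticky, and it cannot restore lost specific binding. Fish with no σ1 antibody would give net values near zero with some irregular background, and strong responders would now look much the same. Buffer blanks, duplicates and uninfected controls could all appear satisfactory.

The net signal will therefore most likely sit near background and grossly underestimate circulating σ1-binding IgM, so a flat time course would not show that the fish failed to respond. The 68°C step should be dropped. Before the series is assayed, aliquots of late infected and uninfected plasma should be compared unheated and after 20 minutes at about 44 to 48°C, using lipid-modified control beads. The mildest treatment that reduces background while preserving σ1 binding, at a dilution within the responsive range, should give a useful relative measure of antibody.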